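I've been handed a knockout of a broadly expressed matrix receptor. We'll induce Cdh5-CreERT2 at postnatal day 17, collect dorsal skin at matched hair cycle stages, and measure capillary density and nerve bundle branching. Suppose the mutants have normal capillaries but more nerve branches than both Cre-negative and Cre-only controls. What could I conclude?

It would be tempting to propose a signal from vessel to nerve. But my only evidence for where the gene acts would be the expression of one identity marker. Markers get called specific after a finite survey, and cells left out of that survey can share them. Immunologists meet this when they exclude monocytes by CD14: the rule costs little in blood, but in liver it removes true CD8 T cells as well.

My marker is Cdh5, and the overlooked cells are perineurial. They wrap skin nerve bundles, express VE-cadherin, and recombine with this driver. There's modest evidence that removing another receptor, Alk1, from them increases branching. I could spend a year chasing a vascular signal when the defect lies in the nerve's own wrapping. Neither control helps, since both keep the gene in both cell types.

I could conclude only that the receptor is required in Cdh5-expressing cells, including endothelium and perineurium, with their contributions unresolved. I'll add a reporter and sort on it, since CD31 selection loses perineurium, then check for receptor expression and loss in Krt19-positive, Pecam1-negative cells. If both occur, I'll try Krt19-CreERT and score branches per labelled nerve. Reproducing the phenotype would support the sheath, while a vascular claim must wait for a driver proven to spare it.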